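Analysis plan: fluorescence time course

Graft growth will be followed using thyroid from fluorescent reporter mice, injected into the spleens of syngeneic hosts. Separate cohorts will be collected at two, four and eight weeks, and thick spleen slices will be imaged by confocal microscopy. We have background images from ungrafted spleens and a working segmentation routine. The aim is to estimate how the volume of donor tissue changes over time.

Every cohort will receive an equal mass of 0.7 mm fragments, delivered by 20G needle. The slightly narrower bore is acceptable because the tissue compresses. We will not chop it finely to improve oxygenation, because 0.2 mm fragments may leave nothing to image by week four. Pieces of 0.5–0.7 mm generally withstand the roughly two days before circulation returns, while anything larger risks splenic bleeding. Because this has not held in every laboratory, a preliminary run will compare sizes at equal mass and verify that the fluorescence comes from intact follicles.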